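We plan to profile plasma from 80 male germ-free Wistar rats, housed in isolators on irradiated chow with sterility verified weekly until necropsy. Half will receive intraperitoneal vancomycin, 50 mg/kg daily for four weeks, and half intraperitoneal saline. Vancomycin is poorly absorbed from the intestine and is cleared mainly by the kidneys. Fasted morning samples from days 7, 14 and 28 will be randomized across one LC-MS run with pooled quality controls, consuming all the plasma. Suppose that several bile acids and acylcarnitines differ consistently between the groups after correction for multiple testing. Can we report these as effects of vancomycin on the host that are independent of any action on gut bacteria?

The usual difficulty with antibiotic metabolomics is that the drug changes the gut flora, which in turn changes bile acids and much else. Injection alone would not fully remove that worry, since a little drug could reach the intestine. But that route needs living bacteria, and these rats are germ-free, with sterility verified through necropsy. Irradiated chow may contain dead bacterial material, but both groups eat it, and there is no growing cell wall for vancomycin to act on. An undetected contaminant is conceivable, though weekly testing, including saline animals in which no drug could mask growth, makes it remote.

Poor intestinal absorption would matter if I were dosing orally and expecting systemic exposure. Intraperitoneal dosing bypasses that barrier, so the host will see the drug. Renal clearance then raises the possibility of kidney injury, which could alter acylcarnitines, and repeated injections could irritate the peritoneum more than saline does. Either would still be an effect of vancomycin on the host. They would limit a claim about direct action on a metabolic pathway, which I am not making.

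Could the differences be analytical? Randomization and pooled quality controls address drift, and fasted morning sampling limits feeding and circadian variation. Residual vancomycin might suppress ionization in treated samples only, but it is cleared quickly in rats and would affect a narrow retention window. That is a poor explanation for consistent changes across several compounds in two chemically different classes, so I see no need to hold plasma back.

Germ-free rats do have an unusual bile acid pool, lacking bacterial secondary bile acids, so the size or even direction of the changes might differ in colonized animals. That affects how far the result generalizes without undermining its cause here.

I would go ahead as planned and report these as host effects of intraperitoneal vancomycin in male germ-free rats. The risk that action on gut bacteria explains them is negligible.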